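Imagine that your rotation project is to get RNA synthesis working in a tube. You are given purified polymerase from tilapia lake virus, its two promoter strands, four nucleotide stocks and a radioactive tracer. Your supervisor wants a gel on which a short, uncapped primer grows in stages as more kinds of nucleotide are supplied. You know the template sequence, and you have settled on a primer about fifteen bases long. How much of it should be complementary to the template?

Each band on such a gel arises because a primer settled into the active site, was extended, and stopped when the enzyme ran out of template or of a suitable nucleotide. You would therefore expect extra nucleotides to move bands upward, and extra base pairs to make them darker.

But consider the settling. This polymerase grips the template's 3′ end with the first base at minus one and the second at plus one, where nucleotides enter. The third is off in its own pocket. Give your primer three matches and it fits awkwardly. With only ATP and UTP around, it can still manage some extension. Now add CTP, the partner of base two, and the band can disappear altogether. We think CTP takes the primer's place, although that is an inference from structures and limited, qualitative gels.

So begin with the pre-initiation structure. Locate plus one, see whether the next base is hidden, and end your primer opposite plus one. Here that means two matches. Without a structure, compare two and three on otherwise identical primers.

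Next, and above all, challenge each primer. Leave out the nucleotide matching plus one, if extension is possible without it. Put it back. Then supply all four. If the product is lost along the way, reduce the overlap.

Then come the controls. Omit the primer, remembering that this enzyme can bind CTP and still make no visible RNA. To learn whether it is active, offer a dinucleotide complementary to the first two bases.

Finally, stall synthesis by withholding a nucleotide, and count. Primer length plus last position copied minus overlap gives the product, so fifteen plus six minus two would be nineteen. Misincorporation may add a couple more. With joined promoter ends and a complete mix, you may get two long products about ten apart, possibly depending on whether the enzyme passes the 5′ hook.

Please don't memorise the number two. Influenza polymerase seats its template one position deeper and accepts capped primers with either ending.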